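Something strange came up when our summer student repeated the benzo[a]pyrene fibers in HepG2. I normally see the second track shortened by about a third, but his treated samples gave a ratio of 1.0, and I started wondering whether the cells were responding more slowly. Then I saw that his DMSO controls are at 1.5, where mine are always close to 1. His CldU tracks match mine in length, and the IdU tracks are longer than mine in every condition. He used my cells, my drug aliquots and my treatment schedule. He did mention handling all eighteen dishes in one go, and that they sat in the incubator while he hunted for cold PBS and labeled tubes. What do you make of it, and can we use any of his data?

Almost certainly his IdU pulse ran long. The forks kept incorporating label while the dishes sat in the incubator, which explains normal CldU tracks and longer IdU tracks in every condition. A control ratio of 1.5 means about 50% extra time, or ten minutes on a 20 minute pulse. His cells seem to have responded just as yours do, since 1.0 divided by 1.5 is 0.67, your usual one-third reduction.

You can probably use the data as a supporting repeat, with each treated sample normalized to his own DMSO control and the deviation noted. Don't pool his raw ratios or IdU lengths with yours, or calculate fork speeds from that pulse. If the drug was present during IdU, his exposure was longer too, so I'd repeat it for a final figure.

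The main thing to check is whether all eighteen dishes overran equally. Ask him what order he labeled and stopped them in, and plot the median ratio for each dish in that order. If the controls sit near 1.5 throughout and the treatments were interspersed, normalizing is reasonable. If the ratios drift, compare only dishes stopped close together. If he stopped all the treated dishes first and the controls last, timing alone could mimic a drug effect, and I wouldn't count the experiment.

Next time, have him label the tubes and put the PBS on ice before adding CldU. He should work in batches of four to six dishes, each with its own DMSO control, staggering the starts by a minute or two and keeping that order at every step. Each pulse ends with aspiration and the next wash on the timer, with ice-cold PBS after IdU, and the dishes can then wait on ice for harvesting. One small DMSO versus benzo[a]pyrene run done this way should bring him back to about 1.0 and 0.67.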